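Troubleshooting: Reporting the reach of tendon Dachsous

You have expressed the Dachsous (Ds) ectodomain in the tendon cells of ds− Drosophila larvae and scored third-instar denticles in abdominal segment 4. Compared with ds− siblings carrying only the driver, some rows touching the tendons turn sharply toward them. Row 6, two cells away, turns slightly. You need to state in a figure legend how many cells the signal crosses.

Drive the same construct in larvae lacking Fat (ft−), and score ft− driver-only larvae too, before quoting a distance. Without Fat, Ds has no binding partner, yet distant rows can still shift. Your sibling comparison can therefore make one cell look like two. Each mutant needs its own baseline because their starting patterns differ.

For each row's polarity, calculate (ds− expressing − ds− baseline) − (ft− expressing − ft− baseline), with a confidence interval across larvae. Count row 6 only if its shift toward the tendon clearly exceeds the control's and row 5 also responds.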